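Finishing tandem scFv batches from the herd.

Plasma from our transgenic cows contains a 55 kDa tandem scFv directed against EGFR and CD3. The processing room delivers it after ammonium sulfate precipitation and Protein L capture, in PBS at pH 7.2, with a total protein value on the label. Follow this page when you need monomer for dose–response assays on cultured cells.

That protein value arises from product plus any bovine IgG, albumin complexes and kappa chains carried through capture, so sizing alone is insufficient.

1. Apply the sample to Protein G and **save the flow-through**, because IgG binds and Fc-free product passes.
2. Check product recovery and IgG removal by ELISA, since constructs may differ.
3. Run Superdex 200 and reject early fractions, where albumin complexes concentrate.
4. Choose fractions using silver-stained gels, because 50 kDa kappa chains coelute with monomer. Reduction shifts disulfide-linked kappa dimers to about 25 kDa.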